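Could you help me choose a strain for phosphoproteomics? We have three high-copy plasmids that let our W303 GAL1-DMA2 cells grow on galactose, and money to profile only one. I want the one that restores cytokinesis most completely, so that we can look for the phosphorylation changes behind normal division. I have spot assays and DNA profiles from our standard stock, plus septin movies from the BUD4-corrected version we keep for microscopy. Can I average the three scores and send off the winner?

Please hold the samples, because that average would mix two genotypes. Standard W303 makes a truncated Bud4. Correcting it stabilizes split septin rings, but it can also change how far a suppressor gets. Corrected cells may clear septins, constrict and form colonies without dividing on time. Your movies and DNA profiles could therefore suggest a complete rescue that the filmed cells never achieve. Moving every assay into the corrected stock could make you discard a real suppressor.

1. For each plasmid, assemble eight strains: control, GAL1-DMA2, plasmid alone and both together, each with corrected and native BUD4. Empty-vector strains can be shared. Keep the actual truncation, since deleting BUD4 can itself permit septin clearance.

2. Give all of them the same markers, such as Shs1-mCherry and Myo1-GFP.

3. Run spots and cytometry on all eight, including uninduced cultures. Add galactose 30 minutes before G1 release and sample into the second cycle. A returning 1C peak means division, while accumulating 4C means replication without separation.

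4. Film the four corrected strains about every two minutes, along with at least the native GAL1-DMA2 strains with and without the suppressor.

5. Call each collar split, cleared or persistent, since rescued cells often lose septins without forming two rings. Score constriction separately, and use rebudding to tell failed cytokinesis from mitotic arrest.

6. Confirm the unsuppressed defect with each allele. Then tabulate clearance, constriction, division and growth within that allele before comparing the two. Constriction without a 1C return points to trouble with septation or separation.

Send the combination of plasmid and allele that actually regains 1C, with controls carrying that same allele. The reason for the Bud4 effect is unknown, the evidence comes from cells with weakened mitotic exit signaling, and some rescues work despite full-length Bud4. Each of your plasmids therefore needs its own comparison.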